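Does a treatment keep working just because you keep supplying it? Sad film clips shown before successive rounds of choices go on lowering people's mood, yet sway their choices less each round, for unknown reasons. The first round is therefore the best test.

Likewise, in zebrafish larvae given fresh kinase inhibitor daily, the blocked enzyme's target can regain its phosphorylation, possibly because the larvae make more enzyme. In both cases, continued treatment understates what a new one does. Now to your project.

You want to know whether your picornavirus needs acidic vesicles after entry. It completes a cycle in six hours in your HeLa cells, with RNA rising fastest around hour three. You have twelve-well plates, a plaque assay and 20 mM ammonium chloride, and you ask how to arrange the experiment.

Any drug present from the outset is old by the time later events occur, and may have lost its force. Your cells at hour three would resemble those viewers in their last round, so you could dismiss a real requirement.

Normal yield under continuous ammonium chloride doesn't show that acidification is dispensable. The same dose first added during exponential growth can sharply reduce titer, RNA and capsids, perhaps because cells haven't compensated, perhaps because the sudden shift harms them. Start separate wells just after adsorption and at each hour through five. Match medium changes in controls, harvest together, and verify neutralization before believing any negative result.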